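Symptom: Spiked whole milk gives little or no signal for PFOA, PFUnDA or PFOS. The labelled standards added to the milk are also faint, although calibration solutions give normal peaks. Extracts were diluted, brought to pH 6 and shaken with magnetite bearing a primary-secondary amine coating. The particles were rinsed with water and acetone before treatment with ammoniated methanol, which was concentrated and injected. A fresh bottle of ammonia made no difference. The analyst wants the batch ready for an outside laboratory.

Likely cause: The analytes left in the acetone. Unlike a weak anion-exchange cartridge, this sorbent can give up long-chain PFAS to organic solvent without any base, and 30 seconds is enough. Stronger ammonia cannot recover material that has already gone.

Immediate action: Retrieve the acetone rinses and send those for analysis, packed in polypropylene with no PTFE cap liners. Store the basic fractions, but do not report their low readings as evidence of clean milk. If the acetone was discarded, extract again.

Corrected procedure:

1. Add labelled standards to 2 g of milk, followed by 2 mL of water, 2 mL of acetonitrile with 0.1% formic acid, and 1 g of sodium chloride. Shake and centrifuge.
2. Leave the supernatant at −20 °C for one hour and filter. This replaces the acetone rinse as the defatting step.
3. Dilute a 1 mL portion twentyfold in water and confirm pH 6.
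4. Add 20 mg of particles, vortex for ten minutes, and decant against a magnet.
5. Sonicate with 2 mL of acetone for 30 seconds and keep the liquid. Longer treatment brings no dependable benefit.
6. Reduce the particle-free liquid to near dryness under nitrogen and take it up in 200 µL of methanol.

Confirmation: Run the old sequence on blanks and on control milk with and without a spike. Analyse all fractions, including the liquid left after loading. Add labelled standards only once the fractions are collected, so that they cannot compensate for losses. The percentage in each is 100 × (amount found − unspiked amount) / amount added, after allowing for the aliquot. Accept the revised method at corrected recoveries of 70–120% and relative standard deviations under 20%.

Limits: Acetone elution is documented for only one laboratory's particles, and the contents of the other fractions are inferred. Check your own batch before using irreplaceable milk.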